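A microbiologist sorting gut bacteria with a sugar-binding protein would naturally dismiss species undetected in the starting sample. Yet sorting concentrates rare cells, so some of those species are real binders, as testing them in pure culture can reveal.

Likewise, a biophysicist watching beads on rotary motors may keep only those tracing neat circles. Many working motors produce blurs, and omitting them can lower the estimated speed. Both rules demand something that only some true cases possess.

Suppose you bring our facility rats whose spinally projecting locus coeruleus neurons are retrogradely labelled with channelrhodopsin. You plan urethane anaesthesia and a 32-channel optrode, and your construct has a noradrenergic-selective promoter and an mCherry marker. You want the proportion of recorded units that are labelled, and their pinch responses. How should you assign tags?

The customary requirement, a prompt spike after a brief flash, is your neat circle, and would select for conspicuousness. Weakly expressing neurons resemble the rare bacteria: their small photocurrents charge them too slowly to register. You could lose a third to a half of light-excited units, and describe pinch responses mainly in strong expressers.

Timing rules guard against indirect excitation, but these neurons appear to inhibit their neighbours. We therefore advise counting units excited only by long pulses as tagged. Start with ten to twenty 1 s pulses at about 20 mW, 15–20 s apart. Accept a consistent rise over the preceding second (paired permutation test, p < 0.01) with unchanged waveforms. Results vary between laboratories, so confirm that expression is confined to dopamine β-hydroxylase-positive cells, and check some slow responders by collision testing from the cord.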